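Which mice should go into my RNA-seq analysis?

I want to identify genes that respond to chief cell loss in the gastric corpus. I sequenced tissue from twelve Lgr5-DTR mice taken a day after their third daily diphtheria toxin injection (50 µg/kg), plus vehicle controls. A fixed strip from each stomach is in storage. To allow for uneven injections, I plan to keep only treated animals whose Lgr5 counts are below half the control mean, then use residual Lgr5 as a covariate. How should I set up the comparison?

Your Lgr5 reads come from any remaining chief cells plus surviving gland and isthmus cells, which appear to induce the gene as stromal Rspo3 rises. At your time point, that contribution can fully replace what was lost. Your filter could thus discard every well-ablated mouse, and the covariate would not measure killing.

Select animals using the stored strips. Stain for gastric intrinsic factor (GIF), GSII and Ki67, then count GIF+ cells in vertically oriented glands from comparable corpus areas, noting GIF+GSII+ cells separately. Each mouse's depletion is 1 − (GIF+ cells per gland ÷ vehicle mean).

Retain those with nearly complete basal loss, provided controls stain normally and histology confirms that the cells are gone. Set the threshold on pilot sections before examining differential expression, with 80–90% as an unvalidated starting point. Then compare retained mice with controls, leaving Lgr5 out of the design. Reduced Gif, elevated Rspo3 and more Ki67 nearby support the assignments.

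This Lgr5 behavior is lightly documented and labs disagree, so plot your own reads against GIF depletion to check it.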